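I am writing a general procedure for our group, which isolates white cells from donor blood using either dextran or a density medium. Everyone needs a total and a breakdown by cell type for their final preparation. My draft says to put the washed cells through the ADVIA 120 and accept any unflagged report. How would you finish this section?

Change the acceptance rule, because an unflagged differential can still be wrong. Both preparations cause myeloperoxidase to leave neutrophils, and this instrument then calls some of them monocytes. Write the section this way.

1. Obtain donor values from blood before processing.
2. Standardise a gentle isolation with minimal spinning.
3. Accept only the baso total from the final suspension, as this nuclear channel remains reliable. Aliquot volume is the required cell number divided by that concentration.
4. Establish cell types from a stained cytospin, or from lineage-marker flow cytometry when monocyte accuracy is important.
5. Report each fraction times the cells aliquoted, naming the technique.

Allow whole-blood percentages as a shortcut only for dextran, and only after they have matched slides or flow adequately in your initial donors. Never allow them for density fractions.

Supporting evidence is sparse, so have users view their own cytograms. Compared with blood, degranulated neutrophils lie further left in the peroxidase plot, while their baso pattern is preserved. Analysers based on other principles need separate validation.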